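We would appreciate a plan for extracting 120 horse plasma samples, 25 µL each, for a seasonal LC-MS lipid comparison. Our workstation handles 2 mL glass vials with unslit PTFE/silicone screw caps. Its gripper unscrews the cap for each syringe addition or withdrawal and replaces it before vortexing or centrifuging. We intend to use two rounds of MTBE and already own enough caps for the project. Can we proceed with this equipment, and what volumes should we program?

Yes, you can use what you have. Silicone-backed caps cause trouble when a needle repeatedly punctures the PTFE facing and vortexing drives MTBE into the damage, extracting polysiloxanes. Such systems need plain PTFE discs and a conical side-port needle that avoids coring them. Your gripper removes the cap for every transfer, so the facing stays whole and keeps the solvent away from the silicone. Keep both your caps and your needle, and program the run as follows.

1. Randomize the samples so that each batch contains a mix of seasons. Include process blanks and aliquots of pooled plasma.

2. Add labeled internal standards, and bring each 25 µL sample to a total of 800 µL in 50% methanol.

3. Dispense 750 µL of MTBE, recap, vortex and centrifuge. Uncap and move about 520 µL of the upper layer to a clean glass vial.

4. Dispense another 600 µL of pure MTBE and repeat the mixing and spin. Transfer about 860 µL to the same collection vial. This round improves recovery of phospholipids and lysophospholipids. Avoid a premixed reservoir of MTBE, methanol and water, which can split into layers.

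5. Watch the first few vials and tune both withdrawals to the volumes you see. The last should leave roughly 100 µL of organic phase so that the needle stays clear of the interface.

6. Keep waiting vials capped and cool, and confirm that the gripper tightens them enough to prevent leaks.

7. Dry the combined extracts and redissolve them in a solvent suited to your LC method. Ordinary PTFE/silicone closures are also fine on the injection vials.

Before committing the horse samples, use spiked pooled plasma to assess recovery and repeatability, a dilution series to assess linearity, and a blank after a concentrated sample to assess carryover. Once those meet your requirements, run the full set.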